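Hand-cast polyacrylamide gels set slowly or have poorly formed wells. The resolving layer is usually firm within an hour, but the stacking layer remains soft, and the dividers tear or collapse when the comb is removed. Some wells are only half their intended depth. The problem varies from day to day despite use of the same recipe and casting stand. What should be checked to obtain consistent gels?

Check the ammonium persulfate (APS) first, since it deteriorates in solution and commonly causes variable setting. Stacking gels suffer most because they contain little acrylamide, and oxygen around the comb inhibits polymerisation. Make fresh 10% APS from dry powder and freeze single-use aliquots. For 5 mL of stack, use 50 µL APS and 5 to 10 µL TEMED, added just before pouring. Replace TEMED that is old or yellow.

Next, consider temperature and air. Bring solutions to room temperature, mix gently and, if necessary, degas for ten minutes before adding catalysts. Rinse away the alcohol overlay, blot dry, fill to the brim and insert a clean comb at an angle to avoid bubbles. Check that the comb matches the spacer thickness, and watch for a falling level, since leaks also produce shallow wells.

To identify the culprit, prepare three small capped tubes of stacking mix with the current reagents, fresh APS, and fresh APS plus new TEMED. A good mix gels in about 10 to 20 minutes. If all remain soft, replace the acrylamide. If all set promptly, look for air or residual overlay in the cassette.

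Allow 30 to 45 minutes before easing the comb straight out under running buffer. If fully set dividers still tear, raising a 4% stack to 5% will strengthen them.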